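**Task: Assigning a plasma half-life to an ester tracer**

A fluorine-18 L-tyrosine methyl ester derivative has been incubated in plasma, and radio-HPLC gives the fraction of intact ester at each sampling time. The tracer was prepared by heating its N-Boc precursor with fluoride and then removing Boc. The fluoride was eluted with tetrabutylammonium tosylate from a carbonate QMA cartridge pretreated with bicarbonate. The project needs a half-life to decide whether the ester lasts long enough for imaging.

**Likely problem:** This route should be expected to give nearly racemic tracer. Esterases can cleave enantiomers at different rates, so a single exponential fit may describe neither. Tosylate provides little protection because it liberates basic anions from the resin. Bicarbonate pretreatment increases that basicity relative to water alone.

**Diagnosis**

1. Verify that chiral HPLC splits a racemic standard.
2. Integrate precursor and product peaks and compute each enantiomeric excess as ee = 100 × (S − R)/(S + R).
3. For unresolved esters, hydrolyze with 6 M HCl (120 °C, 10 minutes), neutralize, and inject onto a teicoplanin column. Treat a standard of known ee identically to detect losses from hydrolysis.

**Correction**

1. Redesign the precursor first, since elution changes are unlikely to repair a large loss. N-trityl with tert-butyl can preserve configuration almost fully, even with hydroxide, and N-Boc with tert-butyl preserves much of it. Because this tracer must be a methyl ester, either try an N-trityl methyl ester or label the trityl tert-butyl compound, deprotect, and esterify afterward. Both options require validation.
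2. Replace the pretreatment with 2 mL of water per 46 mg cartridge.
3. Test any proposed alternative on unused cartridges without activity, measuring the pH of 4 mg of tosylate salt in 0.5 mL of water before and after passage. Confirm labeling yield if the resin is changed to a nonbasic form.
4. After trapping, apply 0.5 mL of anhydrous methanol as a wash, followed by 4 mg of tosylate salt in 0.5 mL of methanol as eluent.
5. Remove solvent at 60 °C for 5 minutes with reduced pressure and argon. Begin with 5 minutes of labeling at 85 °C, with precursor in 0.5 mL of anhydrous acetonitrile.
6. Recheck the finished tracer's ee, repeat the incubation, and fit the half-life.

**Caution:** The effect of pretreatment on ee is inferred from aqueous pH, and the protecting-group trend may vary by substrate. Rely on your own chiral analysis.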